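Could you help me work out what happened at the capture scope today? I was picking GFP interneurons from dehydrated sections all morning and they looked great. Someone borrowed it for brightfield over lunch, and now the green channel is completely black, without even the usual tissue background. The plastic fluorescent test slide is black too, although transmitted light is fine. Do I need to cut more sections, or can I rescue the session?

You can almost certainly rescue the session. A black test slide points to the light path, probably left set for brightfield.

Put your sections in a slide box with desiccant and troubleshoot with the plastic slide. If no blue light reaches it, check that the fluorescence source is on, the shutter is open, the GFP cube is selected and the intensity is up. A mercury lamp needs about 15 to 30 minutes to cool before restarting. If the slide glows but the screen stays black, check the camera port selector and restore your exposure, since brightfield settings will be far too short.

Sections kept dry should still be usable. If one sat out over lunch, collect it on a separate cap and check RNA quality from the leftover tissue.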